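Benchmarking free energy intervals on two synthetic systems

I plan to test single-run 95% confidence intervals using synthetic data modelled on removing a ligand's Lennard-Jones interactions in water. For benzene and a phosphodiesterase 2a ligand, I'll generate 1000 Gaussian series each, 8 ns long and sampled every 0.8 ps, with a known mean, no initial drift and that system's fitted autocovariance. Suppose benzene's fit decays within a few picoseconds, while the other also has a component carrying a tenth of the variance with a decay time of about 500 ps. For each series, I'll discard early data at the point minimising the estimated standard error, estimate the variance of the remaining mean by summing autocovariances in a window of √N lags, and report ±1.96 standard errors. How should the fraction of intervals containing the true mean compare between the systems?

The variance of a correlated series' mean depends on the area under its autocovariance, so each component contributes roughly its variance multiplied by its decay time. A weak, slow component can dominate, and a windowed estimator counts only the area inside its window. With 10,000 points, your window is 100 lags, or 80 ps, and it shrinks as data are discarded.

For benzene, 80 ps covers essentially the whole decay. The standard error will be about right, although choosing the cutoff that minimises it introduces a little optimism.

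For the phosphodiesterase ligand, suppose the fast decay takes about 2 ps. It contributes 0.9 × 2 ≈ 2 ps, while the slow component contributes 0.1 × 500 = 50 ps. The window captures only 1 − exp(−80/500), or 15%, of that slow area. You therefore recover roughly 9 ps out of 52, and the reported standard error is about 0.4 of the true one. Your interval then spans only about ±0.8 true standard errors, giving coverage near 58%. Minimising the estimated error lowers this further by favouring deceptively quiet stretches.

Expect coverage slightly below 95% for benzene, but only roughly 50–60% for the phosphodiesterase ligand. With 1000 series each, that gap will be unmistakable. A window spanning several slow decay times would help, but 8 ns contains only about eight effectively independent samples of that component, so dependable intervals need longer runs or independent replicates.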